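Taken at face value, a chromatogram can understate how much acidic peptide protamine nanoparticles carry. Some peptide stays behind in the instrument, and pure standards can lose more than samples, whose protamine possibly shields it. Unbound peptide then reads high.

RNA loading into bead-bound extracellular vesicles can be overstated instead. The beads adsorb RNA, some survives washing and nuclease, and it is counted as cargo. The errors run oppositely, but both involve retention by equipment presumed inert.

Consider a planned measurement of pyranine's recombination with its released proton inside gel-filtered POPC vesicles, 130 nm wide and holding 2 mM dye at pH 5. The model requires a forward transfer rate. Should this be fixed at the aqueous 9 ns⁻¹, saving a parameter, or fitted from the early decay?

Fixing it presumes that an abundant surface leaves a solute alone, although numerous weak attractions can retain a substantial share. Here the inner leaflet stands where the column and beads stood, and probably holds some pyranine. The fixed rate would be nearly twofold too high, forcing the recombination parameters to absorb the error.

The rate should be fitted, because trapped pyranine transfers at roughly 5 ns⁻¹, on limited evidence. Remove external dye shortly beforehand, as it obscures this difference. Start at 5 ns⁻¹, allow 2–12, and include the instrument response. Analyse the tail separately, multiplying intensity by exp(t/τ), with τ about 5.5 ns. Report an effective rate for trapped dye, and use a lipid-tethered probe if an interfacial rate is wanted.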